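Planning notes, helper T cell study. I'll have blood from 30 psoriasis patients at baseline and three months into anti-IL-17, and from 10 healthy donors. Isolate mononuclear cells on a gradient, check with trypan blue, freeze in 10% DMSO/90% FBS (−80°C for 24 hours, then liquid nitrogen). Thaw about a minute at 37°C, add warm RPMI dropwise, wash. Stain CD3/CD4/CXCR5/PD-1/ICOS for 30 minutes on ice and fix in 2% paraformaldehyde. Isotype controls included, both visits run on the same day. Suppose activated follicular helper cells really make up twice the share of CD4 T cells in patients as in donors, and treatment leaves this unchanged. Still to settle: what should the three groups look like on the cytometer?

Let's start with what the cytometer counts: CD3/CD4 events carrying enough antibody to cross our CXCR5, PD-1 and ICOS gates. Dying cells can bind antibodies nonspecifically, and our trypan check comes before freezing, so could they fill this small gate?

If there were no real difference, that background should appear in all three groups. To invent or erase a twofold gap, it would have to rival the true population and differ systematically between groups. Lymphocytes generally survive this freezing method well, we stain promptly, and scatter and CD3/CD4 gating remove much of the damage. Isotypes would flag gross stickiness, and a fixable viability dye would be cheap extra assurance.

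We might also lose some CXCR5 or PD-1 signal through handling. Shared processing should lower the groups roughly proportionally, though, and three extra months in liquid nitrogen should matter little.

So we should see both patient visits at about twice the donor frequency of CXCR5-positive, PD-1-positive, ICOS-positive cells among CD4 T cells. If donors sit at an illustrative 0.5%, patients should sit near 1% at both visits. Individual values will overlap between groups, and the paired changes should scatter around zero.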